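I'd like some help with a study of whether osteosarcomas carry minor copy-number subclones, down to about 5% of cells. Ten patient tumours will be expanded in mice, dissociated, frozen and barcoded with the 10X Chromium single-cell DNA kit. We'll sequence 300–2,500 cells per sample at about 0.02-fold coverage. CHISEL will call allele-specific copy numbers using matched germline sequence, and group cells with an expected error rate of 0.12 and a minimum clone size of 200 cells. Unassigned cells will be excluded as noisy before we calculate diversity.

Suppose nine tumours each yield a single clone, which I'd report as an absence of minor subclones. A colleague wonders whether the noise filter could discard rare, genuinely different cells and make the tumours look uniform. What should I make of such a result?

CHISEL groups cells whose copy-number profiles agree within the allowed error, then keeps a group as a clone only if it reaches the minimum size. Cells in smaller groups are left unassigned, however good their data are.

Your colleague's concern is therefore decisive with these settings. A 5% subclone would contribute about 15 of 300 cells or 125 of 2,500, always short of 200. The smallest reportable clone is 8% of your largest sample and 67% of your smallest, and a sample with fewer than 400 cells cannot return two clones at all. The subclones you want would be discarded as noise or, if they differ over less than roughly 12% of the genome, could be merged into the main clone.

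Nine single-clone results would show that each of those xenografts has one dominant group at this resolution. They would not establish an absence of minor subclones.

You can reanalyse the same reads with a minimum of roughly 5–10 cells and a range of tighter error tolerances. Judge cell quality separately, using read depth, evenness of coverage and evidence of doublets. Then inspect the unassigned cells: a real subclone should share breakpoints and allelic changes, whereas poor libraries tend to deviate inconsistently. Finally, mix profiles with known differences into the data at 5% to see what the pipeline recovers, and report a detection limit for each sample before calculating diversity.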